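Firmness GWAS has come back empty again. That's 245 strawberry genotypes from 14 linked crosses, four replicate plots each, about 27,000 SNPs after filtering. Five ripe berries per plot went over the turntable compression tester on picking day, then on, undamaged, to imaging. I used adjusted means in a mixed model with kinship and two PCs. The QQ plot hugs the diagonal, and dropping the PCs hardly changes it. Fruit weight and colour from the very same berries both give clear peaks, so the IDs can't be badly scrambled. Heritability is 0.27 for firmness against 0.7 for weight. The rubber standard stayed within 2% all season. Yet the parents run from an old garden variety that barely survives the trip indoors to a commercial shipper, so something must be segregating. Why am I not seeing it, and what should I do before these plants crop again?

My best bet is that the tester is measuring the wrong property. Gentle compression can miss genetic differences in strawberry firmness, possibly because it blends skin, flesh, shape, seating and turgor. The rubber standard only shows that the instrument is stable. I'd add separate hand scores for skin and flesh after imaging. Though subjective, they can capture much more genetic signal, and the two tissues are partly under different genetic control.

These are the causes I'd consider, likeliest first.

1. Compression isn't capturing the difference. Look at your extreme parents' readings, if you have them. If the garden variety and the shipper overlap within a picking day, change the test. Train assessors together on two nine-point scales, using a thumb rub for skin (very fragile to very strong) and a gentle squeeze for flesh (very soft to very firm). Score on picking day, and fit assessor and date as random effects. Puncture is also worth trying on spare fruit. Start with a 3 mm flat probe on a motorised stand, at 1 to 2 mm/s to about 6 mm deep, on two opposite sides of each berry. Record peak force and save the curves.

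2. Ripeness, temperature and size are masking it. Refit the berry data with picking date, time of day, and size, shape and colour from your images. If heritability climbs and the parents separate, rerun the GWAS, with and without the fruit covariates because they can absorb real genetic effects. Next season, test at one fruit temperature over at least three picks.

3. The mapping lacks power. With 245 genotypes and heritability of 0.27, you would miss most modest loci, and kinship absorbs differences between crosses even without PCs. Contrasting parents can also each be homozygous, leaving little segregating in their offspring. Check variance within families and marker coverage around the polygalacturonase gene FaPG1 on 6A, a known major firmness locus, and type the parents there if coverage is poor.

Before cropping, try the methods on 20 to 30 berries each of several soft and firm varieties, bought in if necessary, compressing first, then scoring half and puncturing half. Confirm on your parents' first ripe fruit before committing to the whole trial. Hand scores may not win in every population, but keep them primary unless an instrument matches their heritability and predictive ability. If you get good heritability but still no peaks, the variation is probably spread over many loci, and genomic prediction is the better route.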